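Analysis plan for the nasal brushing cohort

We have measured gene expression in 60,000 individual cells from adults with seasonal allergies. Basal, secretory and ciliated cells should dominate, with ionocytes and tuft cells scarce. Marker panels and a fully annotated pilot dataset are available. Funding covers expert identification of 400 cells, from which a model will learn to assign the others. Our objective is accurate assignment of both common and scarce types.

Artifact control will be separate from cell selection. Doublets will be removed at the outset, and the expert may veto individual candidates.

Labels will go to the most uncertain cells. We will not target a moderate level such as the 75th percentile, because that apparent compromise tends to underperform random selection on cleaned data. It may forfeit rare types and population coverage together, although this explanation is untested.

We will seed training with 20 cells, taking each expected type's best remaining cell by mean marker expression in turn. A random forest on 20 principal components will supply class probabilities p. In each of 38 rounds, the ten unlabeled cells with the greatest H = −Σ p log₂ p will be annotated and the forest rebuilt. Type counts will be monitored for omissions.

Because the size of the benefit is uncertain, we will first run this procedure and random selection on the pilot data, comparing held-out balanced accuracy at matched budgets across ten splits. Any gentler cutoff, even the 95th percentile, must pass that test. We will not assume the advantage survives heavy doublet contamination or inconsistent annotation.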